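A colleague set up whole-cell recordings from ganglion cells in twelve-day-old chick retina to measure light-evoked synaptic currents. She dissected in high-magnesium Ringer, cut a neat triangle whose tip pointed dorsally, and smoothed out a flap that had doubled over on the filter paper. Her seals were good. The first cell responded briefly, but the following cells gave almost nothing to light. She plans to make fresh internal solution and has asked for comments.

I would change the tissue preparation before the pipette solution. Good seals say little about whether the circuit feeding a cell still works. Her triangle has three sharp corners, and in chick retina corners tend to set off spreading depression despite elevated magnesium. This depolarising wave moves millimetres per minute and can dampen light responses everywhere, including at cells far from the damage. The flap is another possible source, because smoothing a fold does not undo the injury.

Next time she should discard whatever doubled over and cut a disc or oval, roughly 2–3 mm wide, from the remainder. A smaller disc is better than one containing a former fold. All points should be rounded before transfer, with dorsal recorded in a sketch. She should carry it by spoon and remove the forceps-held margin without leaving new angles.

Her recordings do not prove that a wave occurred, and the advice on shape rests on experience alone. She can check by watching for a creeping milky boundary and testing flashes at several sites.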